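The protein 4EBP1 has two neighbouring phosphate sites, and some antibodies bind whether one or both are filled. I've been reading how a drug can deplete the double form while building up the single form, leaving a blot almost unchanged. The response appears when each is measured separately.

Fly brains offer a spatial version. Certain regions are much larger in males, but they cut across the traditional anatomical compartments, so measuring those compartments misses them. In both cases, the unit of measurement lumps together things that behave differently, and a strong effect looks feeble.

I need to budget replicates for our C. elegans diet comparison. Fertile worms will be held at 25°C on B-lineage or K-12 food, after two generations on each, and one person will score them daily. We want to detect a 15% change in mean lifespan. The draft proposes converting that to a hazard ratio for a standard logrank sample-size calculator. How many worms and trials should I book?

A lifelong hazard ratio is my ill-fitting compartment. These foods mainly differ in mortality before about day 10. Afterwards, B-fed survivors do as well or slightly better, offsetting the early losses as the single phosphate form offsets the double. The calculator assumes a steady advantage, so it is likely to promise more power than I'd have. Even around 200 deaths per group can leave logrank nonsignificant at this effect size.

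The test must therefore be settled before the numbers. I'll prespecify the generalized Wilcoxon test, `rho = 1`, stratified by trial, to give early deaths more influence. I'll book at least five independent trials with the diets in parallel, and choose worm numbers by simulating that test on curves that part early and rejoin, allowing for censoring. The report will include logrank, but any statement about how much difference we've excluded will rest on the confidence interval for the difference in Kaplan-Meier means.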